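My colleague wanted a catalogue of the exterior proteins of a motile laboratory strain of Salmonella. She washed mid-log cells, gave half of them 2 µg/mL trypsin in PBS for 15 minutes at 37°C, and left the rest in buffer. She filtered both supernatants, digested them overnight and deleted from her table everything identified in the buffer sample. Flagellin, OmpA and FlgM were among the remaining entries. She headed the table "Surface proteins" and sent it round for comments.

The bench work is sound, but the heading claims too much. FlgM is a soluble regulator exported through the flagellum. She expected subtraction to remove such proteins, yet washed cells resting briefly in PBS may yield almost none unless trypsin is present. Her overnight digestion makes incomplete cleavage an unlikely reason for the absence, but it cannot make the two tubes equal in release or recovery.

She should return to the full table and label each protein as surface-anchored, secreted or cytoplasmic from its known biology, and only then compare treatments. Flagellin and OmpA have independent support as surface structures. FlgM belongs under "secreted, with protease-dependent recovery". She should also check whether it rises and falls with ribosomal proteins and elongation factor Tu across samples, which would suggest lysis.

The evidence for this behaviour is thin, and its cause is unsettled. Trypsin might stimulate export by damaging flagella, free cell-associated protein, or produce peptides that survive filtration better. Immunoblotting pellets and supernatants would help her follow the release.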